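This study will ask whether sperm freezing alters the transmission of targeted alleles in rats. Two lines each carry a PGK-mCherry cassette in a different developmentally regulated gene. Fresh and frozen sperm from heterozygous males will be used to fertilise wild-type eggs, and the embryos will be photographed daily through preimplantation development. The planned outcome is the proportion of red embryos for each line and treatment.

Scoring stages will be set separately for each line, provisionally just after its host gene begins strong zygotic transcription. A shared promoter does not ensure shared timing: mouse PGK knock-ins can appear around eight cells at Pou5f1 but only in blastocysts at Sox2. Because the red fraction equals transmission multiplied by carrier detectability, premature scoring would mimic poor transmission.

The mouse evidence is limited and may not transfer to rats. We will therefore genotype individually imaged pilot embryos, then compare treatments at the earliest stage that cleanly separates each line's carriers.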